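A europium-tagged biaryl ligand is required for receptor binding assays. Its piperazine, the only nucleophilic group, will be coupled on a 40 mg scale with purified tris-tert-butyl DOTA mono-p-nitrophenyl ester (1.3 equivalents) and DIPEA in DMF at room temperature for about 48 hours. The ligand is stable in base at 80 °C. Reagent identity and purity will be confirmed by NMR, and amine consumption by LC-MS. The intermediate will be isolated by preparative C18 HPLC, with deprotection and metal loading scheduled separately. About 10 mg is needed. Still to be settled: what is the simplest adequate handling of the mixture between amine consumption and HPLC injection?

Once the amine is consumed, the mixture should contain the protected conjugate, p-nitrophenol, DIPEA, DMF and up to 0.3 equivalents of active ester or its acid. Assuming a ligand mass near 400, the theoretical yield is roughly 95 mg. The 10 mg requirement therefore leaves room for narrow fraction cuts, even allowing for later losses.

Leftover active ester is ordinarily quenched to prevent further acylation, but here the only nucleophile has already reacted. Hydrolysis might still be useful if the ester eluted with the product, which is conceivable because both carry the same greasy, protonated macrocycle. However, the biaryl and nitrophenyl groups should usually distinguish them, and the planned LC-MS will show their relative retention. The ligand's tolerance of hot base does not justify such a treatment, since that stability cannot be assumed for the three newly attached tert-butyl esters.

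p-Nitrophenol is often removed by alkaline washing ahead of silica chromatography. On C18 with an acidic eluent, it is a small neutral compound, easily followed by UV, that will probably elute before the conjugate. Less than 20 mg is expected, a modest preparative load. Extraction would add transfers and could introduce sodium, which protected DOTA binds readily, for little gain. Nor does the acidic eluent pose much threat, as brief exposure to dilute aqueous acid at room temperature is far milder than the conditions needed to deprotect these esters.

The injection solvent has more practical bearing. Neat basic DMF can distort peaks, while too much water could precipitate a lipophilic conjugate. At this scale, moderate dilution and protonation of the macrocycle should address both without evaporating the DMF.

The mixture will therefore be diluted with aqueous acetonitrile, made mildly acidic with enough formic acid to neutralise the DIPEA, filtered and injected in portions suited to the column. No separate quench or extraction is planned. This is very likely to supply enough clean intermediate for deprotection and europium loading.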